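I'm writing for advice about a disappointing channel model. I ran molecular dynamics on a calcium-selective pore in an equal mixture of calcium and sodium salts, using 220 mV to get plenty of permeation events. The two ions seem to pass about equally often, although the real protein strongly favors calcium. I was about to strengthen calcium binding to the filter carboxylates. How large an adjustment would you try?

Leave the binding alone until you have rerun at about 100 mV or less. Selectivity relies on calcium blocking sodium, and around 200 mV even a strongly selective simulated pore can pass both equally. Set the field using V = fELz, with f the charge-scaling factor, E the input field and Lz the box height. Collect tens of microseconds across replicates, report counting intervals, and compare ratios only at matched V. The threshold is uncertain across models, so check at each voltage whether adding calcium suppresses sodium conductance.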